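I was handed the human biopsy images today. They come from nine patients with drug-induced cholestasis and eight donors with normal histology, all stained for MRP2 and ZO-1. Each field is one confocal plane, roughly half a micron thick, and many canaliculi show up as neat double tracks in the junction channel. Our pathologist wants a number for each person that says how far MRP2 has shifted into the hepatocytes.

Half a micron is thin enough to catch bare lumen and miss the microvilli. That probably makes central brightness a poor guide, so I'll leave it out. I'll take crosswise profiles with matching ZO-1 peaks and total the MRP2 within 0.25 µm of each peak. My denominator will be the adjoining 0.5 µm of cytoplasm plus a deeper 1 µm window, on both sides. Lower values mean more internalization. This approach comes from rat liver, so I need to check donor agreement and a known positive sample before interpreting the patients' averages.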